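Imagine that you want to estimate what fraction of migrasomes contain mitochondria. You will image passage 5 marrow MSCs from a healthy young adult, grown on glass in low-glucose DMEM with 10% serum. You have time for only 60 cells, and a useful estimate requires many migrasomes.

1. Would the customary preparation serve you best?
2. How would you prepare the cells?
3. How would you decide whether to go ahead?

1. The customary preparation uses fibronectin, which leaves you fewer migrasomes to score than you could have. At 24 hours, these cells carry more on poly-L-lysine than on fibronectin, laminins, collagen IV or bare glass.

2. Coat the glass with poly-L-lysine at 5 µg/cm², fix at about 24 hours, and label with fluorescent wheat germ agglutinin and a mitochondrial marker.

3. First compare counts against fibronectin at the same dose. If poly-L-lysine gives more per cell, score mitochondria there and report the fraction for that coating. If not, use fibronectin.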